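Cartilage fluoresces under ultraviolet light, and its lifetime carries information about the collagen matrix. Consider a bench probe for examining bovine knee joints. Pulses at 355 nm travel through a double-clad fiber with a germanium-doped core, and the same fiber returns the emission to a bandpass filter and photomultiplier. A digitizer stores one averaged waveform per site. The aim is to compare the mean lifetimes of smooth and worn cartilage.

With excitation launched into the inner cladding, the fiber's own fluorescence comes mainly from the launch end, as an early burst. Cartilage emission follows one round trip later, about 10 ns per meter of fiber. Their spectra overlap, so filtering fails, and including the burst shortens the apparent lifetime. Therefore, launch into the cladding, use about 1.6 m of fiber, and calculate lifetimes only from a time gate opening in the valley between the pulses. Evidence comes from one system, so confirm that a saline blank is flat within your gate.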